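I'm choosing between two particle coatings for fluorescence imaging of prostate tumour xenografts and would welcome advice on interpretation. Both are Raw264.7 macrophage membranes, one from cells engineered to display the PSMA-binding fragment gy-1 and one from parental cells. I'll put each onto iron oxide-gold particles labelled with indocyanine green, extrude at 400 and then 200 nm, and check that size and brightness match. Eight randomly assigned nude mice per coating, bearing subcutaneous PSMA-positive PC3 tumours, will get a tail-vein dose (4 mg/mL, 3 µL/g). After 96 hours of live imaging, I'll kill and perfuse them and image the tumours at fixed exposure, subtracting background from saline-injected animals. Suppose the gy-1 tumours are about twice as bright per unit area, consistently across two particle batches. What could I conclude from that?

A particle entering the tail vein picks up plasma proteins within seconds and then passes repeatedly through the liver and spleen, where most particles are removed. Over the following hours, a small fraction leaks into the tumour. Only there can gy-1 meet PSMA and help the particle stay or enter a cell.

Displaying gy-1 could change that first stage, so that a longer time in the blood produces the brighter tumour. To explain the whole result, it would have to roughly double blood exposure. That is possible but unlikely for particles with the same core, size and parent membrane, especially since an added antibody fragment has no obvious means of hiding them from phagocytes. Perfusion at 96 hours also removes nearly all signal from particles still in vessels.

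During the four-day wait, the dye may part company with its carrier. Indocyanine green shed into blood binds plasma proteins and is cleared by the liver within minutes, contributing little late tumour signal. Dye carried into cells may be degraded, or brighten as it separates from the quenching gold. Twice the light therefore need not mean exactly twice the particles. However, both coatings start with the same label and brightness, and a difference arising from greater cell uptake would still be a useful imaging advantage.

The supported conclusion is that the gy-1 coating gives about twice the tumour fluorescence at 96 hours in this model, reproducibly across two batches, and is the better choice on that measure. PSMA-mediated retention is the likeliest explanation. Establishing that mechanism would require showing that the advantage disappears in PSMA-negative PC3 tumours or with PSMA blockade, but the choice of coating does not depend on that test.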